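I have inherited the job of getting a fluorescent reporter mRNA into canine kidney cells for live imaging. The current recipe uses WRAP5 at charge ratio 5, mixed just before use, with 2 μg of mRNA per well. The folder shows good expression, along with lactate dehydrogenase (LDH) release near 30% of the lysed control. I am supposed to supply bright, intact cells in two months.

I will try 1 μg first, since that is the simplest fix. If it is too dim, I might be tempted to abandon the peptide, but I would be judging it only on fresh particles. In HeLa cells, WRAP5 particles stored assembled for one to three months can cause very little leakage and still express well. That evidence is thin and may not carry over to dog cells, so I need my own comparison.

The waiting means I should mix a batch today. For each well, I will pipette 2 μg of mRNA into 6 nmol of peptide, using equal volumes in 5% glucose. After 30 minutes of standing and five of sonication, it goes to 4 °C. I will save unmixed peptide and frozen mRNA.

In a month, I will check particle size and run aged and fresh preparations on one plate and one blot. Toxicity at 24 hours is 100 × (treated − untreated) ÷ (fully lysed − untreated). I will switch if it falls and expression stays adequate.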